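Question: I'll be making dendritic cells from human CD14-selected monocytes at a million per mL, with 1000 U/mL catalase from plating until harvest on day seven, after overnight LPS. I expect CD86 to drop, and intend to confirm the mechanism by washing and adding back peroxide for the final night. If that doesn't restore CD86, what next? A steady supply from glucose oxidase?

Best answer: Any add-back presumes that the cells are short of what you took away. After days of losing a metabolite to their environment, though, they may have retuned their metabolism and have no deficit to fill.

Both your rescues supply oxidant to cells that may already have extra. You could spend weeks on doses and wrongly decide that oxidants are irrelevant.

A week in catalase tends to leave these cells with a stronger internal oxidant signal despite less peroxide around them, probably because they generate more themselves. Check by running CellROX on the cells and Amplex UltraRed with peroxidase on their medium. Then attempt the opposite rescue. Grow catalase and control cultures with vehicle, MitoQ (around 20 nM) or DPI (around 10 µM), titrated to suppress intracellular oxidants without toxicity. Reversal of the CD86 drop would point to an excess.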